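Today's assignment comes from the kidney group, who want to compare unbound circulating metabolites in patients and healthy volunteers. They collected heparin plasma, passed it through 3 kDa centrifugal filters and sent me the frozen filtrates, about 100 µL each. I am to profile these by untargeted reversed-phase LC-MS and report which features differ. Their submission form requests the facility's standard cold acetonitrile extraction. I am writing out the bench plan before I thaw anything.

The word plasma makes me pause. When whole plasma meets acetonitrile directly, signals can be low and scattered, and adjusting it to 1% formic acid beforehand can help. The proposed reason is that acid loosens hydrophobic compounds from carrier proteins before those proteins are spun away. That mechanism is not proven, but it plainly requires the carriers to be in the tube.

What I have is the liquid that passed a 3 kDa filter. Albumin, at about 66 kDa, stayed above the membrane with whatever it was holding. Acid added to the filtrate cannot retrieve that material, and the group wants the unbound fraction anyway.

The requested extraction is therefore appropriate. I will combine 40 µL of filtrate with 160 µL of cold acetonitrile, vortex, chill for half an hour, spin cold and transfer the supernatant. I will make a pooled control from the filtrates and ask for a water blank passed through the same type of filter. My report will describe the results as unbound metabolites.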